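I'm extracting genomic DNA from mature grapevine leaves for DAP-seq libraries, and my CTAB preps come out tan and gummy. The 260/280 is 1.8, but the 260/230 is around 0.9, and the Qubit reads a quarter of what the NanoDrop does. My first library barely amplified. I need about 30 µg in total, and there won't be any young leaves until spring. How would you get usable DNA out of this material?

I'd add sorbitol washes before lysis and switch to high-salt CTAB. The gumminess is polysaccharide and the tan is oxidized polyphenol, and both inhibit library enzymes.

1. Pick the healthiest leaves, keep them dark for a day or two to deplete starch, and remove the large veins. Grind 1 g portions in liquid nitrogen.
2. Wash in 10 mL of cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and 1% fresh mercaptoethanol. Spin at 3,000 g for five minutes, repeating until the supernatant isn't viscous.
3. Lyse the pellet for 45 minutes at 65 °C in buffer containing 3% CTAB, 2 M NaCl, 2% PVP and 2% mercaptoethanol.
4. Extract twice with chloroform:isoamyl alcohol, treating with RNase A between extractions, since RNA probably explains some of the NanoDrop excess.
5. Add half a volume of 5 M NaCl, then two volumes of ethanol. Spool promptly and wash twice in 70% ethanol.

Try two preps, then scale up from the Qubit yield. Aim for a colorless pellet and a 260/230 above 1.8, and test one library before pooling. If it still amplifies poorly, clean the DNA on a Qiagen Genomic-tip or isolate nuclei first. I wouldn't rescue the tan preps, because oxidized phenolics can bind irreversibly.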